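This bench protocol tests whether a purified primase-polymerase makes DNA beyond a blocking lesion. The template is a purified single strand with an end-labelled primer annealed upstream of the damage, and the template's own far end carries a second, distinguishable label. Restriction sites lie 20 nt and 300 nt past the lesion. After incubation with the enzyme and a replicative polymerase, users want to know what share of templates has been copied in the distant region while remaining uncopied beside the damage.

1. Cut one aliquot at the distant site with a duplex-specific enzyme and follow the template label. Cleavage shows directly that this region was copied. That inference fails after replication of duplex DNA, where lagging-strand daughters are also duplex downstream and can resist a cut near the lesion. Such reactions need sites staggered to about 85 nt and identification of nascent strands. Here the template is a single strand, so no lagging-strand daughter exists.

2. Cut a second aliquot at the 20 nt site, and a third with both enzymes. Molecules copied continuously through the lesion are cut at both sites, whereas those with a gap covering the near site are cut only at the distant one.

3. Resolve the digests on a denaturing gel. In the double digest, subtract the fraction cleaved in the near-site digest from the total fraction cleaved. This gives the requested share, although gaps ending before the near site go undetected.

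4. Include unextended template and fully duplex DNA to check specificity and complete digestion.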